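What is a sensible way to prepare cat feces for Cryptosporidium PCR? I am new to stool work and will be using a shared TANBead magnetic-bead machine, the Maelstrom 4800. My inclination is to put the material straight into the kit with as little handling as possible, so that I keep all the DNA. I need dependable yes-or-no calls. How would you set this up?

Minimal handling can actually cost you positives. With that setup, carried-over inhibitors can add about six cycles. Prewashing with chloroform:methanol generally wins back three or four, and existing positives survive it.

Start by giving roughly ten negative extracts (2 µL per reaction) and water controls an identical dose of target DNA. A Ct more than three above the water mean signals strong inhibition.

If you see that, weigh duplicate 100 mg portions, including similarly stored known positives. In a fume hood, give one portion 1 mL of 2:1 chloroform:methanol, 30 seconds of vigorous mixing, and 10 seconds of vortexing. Centrifuge for 5 minutes at 2,000 rpm, remove both liquid phases, and dry what remains at 40°C for 10 minutes. Extract both portions, then compare the spiked negatives for delay and the unspiked positives for DNA loss.

Washing seldom clears strong inhibition completely, so go on spiking, and try dilution or repurification on stubborn negatives while keeping the undiluted result. Switch to washing if delays shorten and every known positive appears at least as early.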